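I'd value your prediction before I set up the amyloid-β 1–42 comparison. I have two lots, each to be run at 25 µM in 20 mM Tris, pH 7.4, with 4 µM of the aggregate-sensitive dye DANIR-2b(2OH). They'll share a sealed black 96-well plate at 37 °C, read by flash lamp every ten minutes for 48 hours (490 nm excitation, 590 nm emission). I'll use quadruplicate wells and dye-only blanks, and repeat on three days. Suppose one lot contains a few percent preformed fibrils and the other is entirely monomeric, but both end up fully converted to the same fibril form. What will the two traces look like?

The dye brightens when it binds aggregates, so each blank-subtracted trace should roughly follow the amount of aggregated peptide. The monomeric lot has to form nuclei before it can grow appreciably. Once some fibrils exist, they elongate and catalyse further nucleation on their surfaces, so growth accelerates until the monomer runs low.

The other lot skips that wait. A few percent of 25 µM is roughly 0.5 to 1 µM of peptide already in fibrils, which is a substantial seed dose for amyloid-β 1–42. It will add only a little to the starting fluorescence, but growth can begin immediately. This peptide is fast at 25 µM, even with low salt slowing it, so I'd keep the samples cold and start reading promptly after loading.

I do wonder whether two days of repeated reading could bleach the dye enough to distort the curves. That's about 290 reads, but each uses flashes lasting microseconds, so the total illumination is probably well under a second per well. Both lots get the same exposure, and slight fading couldn't create or remove a lag. I wouldn't change the design for it.

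As for the endpoint, both lots contain the same total peptide and dye and finish as the same fibril form, so they should offer the same number and kind of binding sites. Seeds change how soon that state is reached.

I therefore expect the seeded lot to start slightly higher, climb with little or no lag, and reach half-maximum clearly earlier. The monomeric lot should start near the blank and follow a more sigmoidal course, with a slow initial phase before its steep rise and probably more scatter in timing between wells and days. The two traces will then level off at approximately the same plateau, with the seeded lot getting there first.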